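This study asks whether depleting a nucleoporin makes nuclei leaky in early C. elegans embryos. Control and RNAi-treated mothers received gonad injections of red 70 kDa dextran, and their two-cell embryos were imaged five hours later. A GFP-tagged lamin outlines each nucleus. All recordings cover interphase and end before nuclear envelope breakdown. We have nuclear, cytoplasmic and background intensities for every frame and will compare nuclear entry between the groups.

Rejecting these measurements because they use dextran would discard a suitable permeability assay. Dextran misleads as a passive baseline after envelope breakdown, when it accumulates in the spindle region and can mask protein enrichment. Our recordings stop before that stage and measure only exclusion from nuclei.

We will therefore use the standard analysis. We will subtract background, divide nuclear by cytoplasmic dextran intensity, and compare groups at matched times after division, treating each embryo as one observation. A higher ratio in depleted embryos will indicate a leakier envelope.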